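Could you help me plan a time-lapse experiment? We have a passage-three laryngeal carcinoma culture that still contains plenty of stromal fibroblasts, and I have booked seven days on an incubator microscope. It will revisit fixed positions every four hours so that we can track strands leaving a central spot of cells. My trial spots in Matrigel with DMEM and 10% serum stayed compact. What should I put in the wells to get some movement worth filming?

Tracks in such films arise from two sources: cells moving through the gel, and the gel carrying cells along. That matters because the usual remedy for compact spots is collagen I. Your fibroblasts would contract it, dragging strands out of position and possibly destroying the gel around day five. A low dose is not known to be safe.

1. Use only Matrigel, at 4 mg/mL. In 96-well format, let a 30 µL base set for two hours, add 10 µL more, and place 5,000 cells in 5 µL inside that unset layer.
2. Grow cancer-associated fibroblasts to 80–90% confluence in DMEM/F12 with 10% serum. Centrifuge their medium and pass it through a 0.22 µm filter.
3. Combine it with an equal volume of complete Endothelial Cell Growth Medium 2. This mixture provides the stimulus to invade. Refreshing it every two or three days is sensible, though untested.
4. Rehearse all seven days before your booking, since support for these conditions is narrow. Check that the gel edge stays put and that fibroblasts are not spreading on the well floor.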